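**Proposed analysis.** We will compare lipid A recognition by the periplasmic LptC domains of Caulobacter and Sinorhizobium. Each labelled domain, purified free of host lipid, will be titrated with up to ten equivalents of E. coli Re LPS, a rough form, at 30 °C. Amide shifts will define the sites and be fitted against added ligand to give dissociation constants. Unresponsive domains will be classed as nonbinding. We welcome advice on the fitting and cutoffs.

**Colleague's review.** One would normally ask whether endotoxin from the expression host already occupies the sites, but the lipid-free preparations answer that.

Both the fit and the classification, though, treat the quantity dispensed as the quantity on offer to the protein. For a hydrophobic molecule stripped of its solubilising portion, these can be very different. Occupancy follows the free, accessible fraction, and no choice of cutoff can recover a response from empty sites.

Re LPS lacks the O-antigen and most of the core. Fitted affinities would therefore tend to look too weak, and a functional domain might be classed as nonbinding. With E. coli transport proteins, rough LPS can miss binding despite detergent. This rests on one system, so I only suspect it for yours, and retesting any negative with smooth LPS is the check.

Better still, build the analysis on smooth LPS from the outset, since its O-antigen helps dispersal whether or not it is recognised. Titrate in matched, detergent-free buffer from about 0.1 mg/mL, advancing to 0.8 mg/mL while intensities hold. Tabulate intensity ratios separately, because losses spanning a domain occur in other proteins at 0.2–0.5 mg/mL, probably through micelle binding, and do not locate a site. Remove the dissociation constants, as smooth LPS still aggregates and saturation is unlikely. Instead, flag shifts exceeding twice their standard deviation and compare where they cluster.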